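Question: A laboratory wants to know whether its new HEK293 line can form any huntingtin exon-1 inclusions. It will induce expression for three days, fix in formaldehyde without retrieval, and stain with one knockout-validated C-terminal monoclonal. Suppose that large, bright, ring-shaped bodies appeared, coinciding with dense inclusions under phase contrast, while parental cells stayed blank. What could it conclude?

Model answer: The experiment views an aggregate through a single epitope. Sites within assemblies can be unavailable, making protein seem scarcer than it is. With huntingtin, one clone may outline inclusions that another fills, probably through differences in epitope availability. This can mislead anyone explaining the dark centres or counting inclusions.

It may well happen here, but the laboratory asks only whether any inclusions form. Hidden epitopes remove signal and cannot create specific staining on a dense body. Finding additional inclusions, or filling their centres, would leave the answer unchanged.

The laboratory could therefore conclude that the line forms huntingtin-containing inclusions. The single antibody is sufficient. It should present the fluorescence and phase-contrast images beside the parental control, taken at the same settings, and proceed with the line.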